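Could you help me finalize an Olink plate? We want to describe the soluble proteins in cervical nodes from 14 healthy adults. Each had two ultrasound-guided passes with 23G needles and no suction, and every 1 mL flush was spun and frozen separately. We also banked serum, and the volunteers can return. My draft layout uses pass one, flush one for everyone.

Switch to pass two, flush one, including tubes that look bloody. Flushing dilutes the tiny needle contents roughly a hundredfold, and first passes tend to give weaker, more variable profiles despite looking cleaner. Do not mix in later flushes.

Test for carryover with serum at 1:100 and with each volunteer's finger-prick blood, taken into an identical needle, flushed with 1 mL of PBS, and processed alike. Expect many aspirate proteins to be undetectable in these controls.

The second pass's advantage is not firmly established, so plate both first flushes for a few volunteers to confirm it.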